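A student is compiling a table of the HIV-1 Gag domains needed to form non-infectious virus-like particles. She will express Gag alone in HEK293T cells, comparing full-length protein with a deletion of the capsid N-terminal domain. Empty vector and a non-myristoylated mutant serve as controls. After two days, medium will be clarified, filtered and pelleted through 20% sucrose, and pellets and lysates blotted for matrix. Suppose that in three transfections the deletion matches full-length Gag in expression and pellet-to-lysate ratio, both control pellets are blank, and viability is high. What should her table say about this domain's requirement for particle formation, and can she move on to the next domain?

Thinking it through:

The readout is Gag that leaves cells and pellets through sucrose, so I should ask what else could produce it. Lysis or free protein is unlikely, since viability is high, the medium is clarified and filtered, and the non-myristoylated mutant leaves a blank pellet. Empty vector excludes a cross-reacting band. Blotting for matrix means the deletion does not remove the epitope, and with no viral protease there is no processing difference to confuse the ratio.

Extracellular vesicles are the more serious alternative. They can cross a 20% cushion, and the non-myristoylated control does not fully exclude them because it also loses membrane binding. Would release matching full-length Gag exclude them? Only if the carriage had to be incidental. The deletion keeps myristoylated matrix and its RNA-binding region, so it could crowd onto the membrane without curving into a shell. If that membrane were shed, it could pass the filter, cross the cushion and give a strong band in every transfection.

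Pelleting is a fair measure of yield for a construct already known to make particles. Here she has removed a large part of the protein that builds the shell, and whether particles exist is the very question. Experiments have found that this deletion, expressed alone in HEK293T cells, can pellet strongly while forming broad membrane patches and no recognizable particles. The evidence is thin, but her blot cannot exclude that outcome. Protease protection would not help, since vesicles also shield their contents.

She should therefore fix producer cells at the two-day harvest and examine them by thin-section electron microscopy, with full-length Gag alongside, looking for dense spherical buds and free particles about 100 nm across. If she finds none, she should image the pellet too, because sections can miss rare particles.

For now, her table should read, "Released in pelletable form at levels comparable to full-length Gag; particle formation undetermined." She should not close this entry and move on until she has the images.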